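Seeing abundant target RNA in an old Schizochytrium culture, you might decide that its silencing construct never worked. Yet in this marine microbe, silencing can start strong and weaken with culture age, possibly for want of an amplifying enzyme.

Likewise, normal phosphorylation in zebrafish larvae after days in a kinase inhibitor might suggest a useless drug. In fact the signal can drop and then recover despite daily dosing, perhaps through feedback. Both late readings understate what the treatment does when new.

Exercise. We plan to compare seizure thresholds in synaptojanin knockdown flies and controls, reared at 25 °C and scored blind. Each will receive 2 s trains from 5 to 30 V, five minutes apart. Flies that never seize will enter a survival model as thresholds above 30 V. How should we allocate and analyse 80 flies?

Solution. The last train is another late reading. The preceding trains correspond to the days of treatment, and the absent seizure to the restored RNA or phosphorylation. Subthreshold trains can apparently protect flies despite five-minute rests, more in some genotypes than others. The model could thus assign high thresholds to susceptible flies, and more replicates would only make the error more precise.

Because voltage rises with time here, an early reading at high voltage needs separate flies. Randomise 20 per genotype to the full ladder and 20 to a ladder of 20, 25 and 30 V, beginning above typical thresholds. Compare genotypes' fractions seizing within each arm by Fisher's exact test. These numbers reveal only large schedule effects, so add flies if the result is unclear, and fit the censored model only if each genotype's arms demonstrably agree.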